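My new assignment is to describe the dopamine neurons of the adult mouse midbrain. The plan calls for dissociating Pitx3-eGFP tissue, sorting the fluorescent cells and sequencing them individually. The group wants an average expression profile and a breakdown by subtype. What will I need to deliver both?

I'll need sections as well as sorted cells. Cells with little Slc6a3 (Dat) account for an estimated tenth of the labelled population in tissue, yet can fill more than half of a sequenced sample. The reason is unsettled, but my subtype breakdown should come from age-matched tissue regardless.

Fluorescence also doesn't guarantee identity, since about half the sorted Dat-low cells show no dopamine markers. I'll cluster first and average only Th-expressing groups. Should we switch to bulk, I'll stain an aliquot for purity. If it's mixed, I'll try adding a Dat-Cre reporter, an unvalidated fix, and recheck before pooling.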